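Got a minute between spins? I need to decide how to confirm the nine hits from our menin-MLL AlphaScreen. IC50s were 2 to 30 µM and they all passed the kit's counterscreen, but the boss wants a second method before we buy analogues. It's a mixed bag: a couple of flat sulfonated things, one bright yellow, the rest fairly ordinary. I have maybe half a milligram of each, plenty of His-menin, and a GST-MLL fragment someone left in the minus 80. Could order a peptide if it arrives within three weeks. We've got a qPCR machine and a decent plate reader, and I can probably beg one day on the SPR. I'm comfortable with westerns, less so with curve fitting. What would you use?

I'd use fluorescence polarisation, provided your reader has the optics. It's well established for menin-MLL, has no beads and uses very little compound.

1. Order the MLL menin-binding peptide today, both unlabelled and with a red dye to avoid the yellow compound's colour. Make 10 mM DMSO stocks, which should give you roughly 100 µL each.
2. Titrate menin against about 5 nM tracer, and pick a concentration giving 50 to 80% bound. Include 0.01% Triton X-100, since the flat sulfonated compounds are likely aggregators or nonspecific binders.
3. Test eight threefold dilutions from 200 µM in triplicate, at 2% DMSO, reading after an hour. Use unlabelled peptide as the positive control, and check total intensity and wells without menin for interference. A standard four-parameter fit in Prism is all you need.
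4. Spend the SPR day on the survivors, looking for saturable binding near the expected response.

While you wait, try a thermal shift on the qPCR machine with about 3 µM menin, SYPRO Orange and 50 to 100 µM compound. Stabilisation is encouraging, but no shift doesn't exclude a hit.

Without polarisation optics, use a GST-MLL pull-down and anti-His western. Check the old fragment on a gel and keep the proteins dilute, or you'll miss weak inhibitors. Before buying analogues, check your confirmed hits by LC-MS.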